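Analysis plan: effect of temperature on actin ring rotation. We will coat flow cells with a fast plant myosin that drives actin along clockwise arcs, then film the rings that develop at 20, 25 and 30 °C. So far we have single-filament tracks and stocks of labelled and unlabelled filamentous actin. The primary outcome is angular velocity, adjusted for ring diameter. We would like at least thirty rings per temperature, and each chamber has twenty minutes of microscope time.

Prepare every chamber at about 15 filaments/µm², and verify this before collecting rotation data. Loading heavily to obtain more rings would probably leave us with fewer to measure. Actin initially streams along the perfusion axis and has to curve away to form rings. Crowding seems to hold it in those streams, so a few times the target density can push ring formation beyond our imaging slot.

Using sparse actin, we will first increase myosin loading until curvature stops rising. For a curvature of κ degrees/µm, 115/κ µm gives a rough lower estimate of ring diameter, which will guide the field size.

We will then bind about 2.4 µM unlabelled filamentous actin, containing a known trace of labelled filaments, without ATP. After washing away unbound actin, we will calculate density as labelled count/(area in µm² × labelled fraction). ATP will be added only after this wash, because introducing dense actin and ATP together favours persistent streams. Buffers will contain no methylcellulose, which can destabilise rings at 0.5% or more, and no bundling protein, which can change their size.

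Recording will run for 15–20 minutes from ATP addition under low illumination. Rings will be selected after ten minutes, since early ones sometimes dissolve. To qualify, a ring must stay in place and turn clockwise, although roughly a tenth of its filaments may travel backwards. Persistent streaming will prompt a repeat with less actin and a checked wash. Independent circling will prompt a repeat with more.

For each ring, we will take the median slope of angle against time among forward-moving filaments. We will model this against temperature and diameter, with chamber as a random effect.

The density target rests mainly on one motor, and the lower limit is unknown. We will therefore confirm ring formation and timing at each temperature before the main recordings.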